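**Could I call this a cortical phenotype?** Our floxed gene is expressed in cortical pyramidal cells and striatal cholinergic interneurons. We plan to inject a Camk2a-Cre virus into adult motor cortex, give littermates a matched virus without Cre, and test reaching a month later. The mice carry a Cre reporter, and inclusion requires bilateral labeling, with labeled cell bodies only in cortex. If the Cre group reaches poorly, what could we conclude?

**Best answer:** When two populations share a gene, a promoter's name is weak evidence about which one loses it, because a little stray Cre makes a lasting deletion. The BAC Camk2a-iCre mouse, for instance, recombines in about four fifths of striatal cholinergic interneurons, and can strip a protein from 80–90% of them without killing them. A reaching deficit in that mouse could arise in either place.

That ambiguity requires Cre to act inside the interneurons. Yours is delivered locally, and every animal you include will have its recombined cell bodies confined to cortex. Labeled fibers in the striatum are expected, since cortical axons run there.

Go ahead with the comparison. Poor reaching would support the conclusion that deleting the gene in the injected cortex impairs the task.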